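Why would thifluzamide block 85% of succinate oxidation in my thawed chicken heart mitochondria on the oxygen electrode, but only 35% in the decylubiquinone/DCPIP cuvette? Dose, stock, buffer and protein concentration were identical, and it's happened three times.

Most likely, the added decylubiquinone is competing with thifluzamide at the quinone site. I'd consider these causes in order.

1. Competition is weakening inhibition. The electrode relies on endogenous quinone, so the same dose can do less in the cuvette. If you keep this assay, lower the decylubiquinone and report its concentration with your results.

2. DCPIP is accepting electrons upstream of that site or from other reductants. Subtract the rate remaining with 1 µM atpenin A5, and omit PMS if you use it.

3. Binding is incomplete during the short cuvette read. Preincubate both assays with thifluzamide and succinate for ten minutes, which also removes inhibitory oxaloacetate, then start the cuvette with quinone.

To separate them, run vehicle, your usual dose and atpenin at both 20 and 80 µM decylubiquinone. Weaker corrected inhibition at 80 µM indicates competition. A large atpenin resistant rate indicates bypass or background, and it would need to be about 60% of your total to explain the whole gap. If neither appears, extend the preincubation. Without atpenin, titrate thifluzamide upward and look for a plateau.

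For potency, measure succinate to cytochrome c activity at 550 nm with complex IV blocked, no added quinone and matched uninhibited activity across preps. Like respiration, this needs complex III, so repeat with 20 mM glycerol-3-phosphate instead of succinate, if your heart prep gives a usable rate. Much weaker inhibition there points to SDH. Compare full curves, because a single dose can't distinguish a shifted IC50 from a lower maximum effect.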